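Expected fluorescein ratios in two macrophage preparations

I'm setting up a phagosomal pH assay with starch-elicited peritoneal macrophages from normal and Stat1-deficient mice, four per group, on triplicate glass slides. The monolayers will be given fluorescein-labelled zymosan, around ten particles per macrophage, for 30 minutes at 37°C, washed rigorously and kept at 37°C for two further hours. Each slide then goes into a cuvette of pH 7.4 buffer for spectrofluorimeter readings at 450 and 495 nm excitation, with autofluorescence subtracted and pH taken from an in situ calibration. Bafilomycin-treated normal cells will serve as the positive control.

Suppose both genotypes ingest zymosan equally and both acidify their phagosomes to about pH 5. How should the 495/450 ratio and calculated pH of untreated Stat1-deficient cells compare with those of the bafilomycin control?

Fluorescein emission excited at 495 nm rises steeply with pH, while that excited at 450 nm changes much less. Acidification therefore lowers the 495/450 ratio. Bafilomycin blocks the vacuolar proton pump, leaving phagosomes near neutrality and the ratio high.

The main concern is zymosan stuck outside the cells, which would report the pH 7.4 buffer and be disproportionately bright at 495 nm. Taking a pK near 6.4, roughly 4% of the dye is in its bright form at pH 5, compared with 80% at pH 7 and 90% in the buffer. If 5% of particles remained outside, a true pH of 5 would read roughly 5.3 to 5.4. To approach the bafilomycin value, however, most particles would have to be external. That is unlikely after rigorous washing and two further hours for macrophages to ingest a readily engulfed particle, and equal uptake gives no reason for a genotype bias.

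Fluorescein also loses sensitivity around pH 5, where its calibration curve flattens. This could blur differences of a few tenths between genotypes, but cannot conceal a gap of nearly two units.

Untreated Stat1-deficient cells should thus show a clearly lower 495/450 ratio than the bafilomycin control, with a calculated pH of about 5 or slightly above, against roughly 6.5 to 7.4 for the control. They should look essentially the same as untreated normal cells.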